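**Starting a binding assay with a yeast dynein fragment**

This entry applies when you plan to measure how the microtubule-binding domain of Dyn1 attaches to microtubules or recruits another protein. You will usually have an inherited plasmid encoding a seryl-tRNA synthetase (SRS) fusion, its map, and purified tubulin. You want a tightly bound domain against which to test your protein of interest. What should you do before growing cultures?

1. Sequence the junctions, because four residues change the stalk's register. Dyn1 3019–3309 is 85:82, while 3015–3309 is the weak 89:82 form, even on maps that call it 85:82.

2. Make the graft your default. Keep the SRS globular body and set Dyn1 3097–3220 directly between 23 outgoing and 29 return residues of its coiled coil. Expect around ninefold higher microtubule affinity than with 3015–3309, along with better She1 recruitment.

3. When you need the native stalk, cross-link 3019–3309 through K3077C/A3250C, since it only reaches full strong binding with the disulfide. Omit DTT and beta-mercaptoethanol for this construct, as they cleave the bond.

4. Check whether an older fusion under-reports your partner, because the graft's benefit is not established beyond She1. Titrate both fusions at a fixed partner concentration on taxol-stabilized microtubules that the partner cannot bind alone. Compare images at equal bound fusion to separate recruitment from occupancy.

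5. Relabel any 3015–3309 stock as 89:82 so that the next user is not misled, and assign it to weak-binding controls.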